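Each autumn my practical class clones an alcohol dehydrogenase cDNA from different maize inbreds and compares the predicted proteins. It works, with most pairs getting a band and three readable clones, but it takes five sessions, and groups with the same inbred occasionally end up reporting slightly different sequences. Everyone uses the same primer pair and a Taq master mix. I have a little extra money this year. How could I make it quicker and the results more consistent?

Spend the money on a high-fidelity master mix, such as Q5 or Phusion, and sequence the PCR product directly. The disagreements are most likely Taq errors. After 30 or so cycles, a sizeable share of clones this long carry a mutation, whereas sequencing the whole product averages those out. Inbreds are essentially homozygous, so you don't need cloning to separate alleles.

That brings it down to three sessions:

- In the first, students extract RNA and make cDNA. Seedling roots submerged overnight are a good source, because low oxygen induces Adh.
- In the second, they run about 30 cycles of PCR, check a gel and clean up the product. Send it for Sanger sequencing from both ends, adding an internal primer if the overlap is poor.
- In the third, they trim and assemble traces, translate them and compare inbreds, accepting only differences supported by clean reads.

Try it once beforehand, as the new enzyme will probably need a different annealing temperature, and freeze spare cDNA for pairs whose preps fail. Check that your primers distinguish Adh1 from Adh2. Double peaks at consistent positions suggest that both are amplifying, while clean differences matching another inbred suggest a sample swap.

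If cloning is itself a teaching goal, keep it alongside using a blunt vector such as pJET1.2, because proofreading products lack the overhangs for TA cloning.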